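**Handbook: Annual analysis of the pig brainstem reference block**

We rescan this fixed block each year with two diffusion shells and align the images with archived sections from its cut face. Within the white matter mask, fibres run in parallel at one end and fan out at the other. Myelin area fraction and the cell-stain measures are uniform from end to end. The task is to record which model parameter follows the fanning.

1. Note the uniform myelin coverage. Joint regression becomes necessary when myelin thins as fibres fan, because the resulting small change in direction-averaged signal can make fanning pass for axon replacement. This mask has no such gradient.
2. Regress each shell's mean and anisotropy on centred myelin dispersion, with an intercept. One predictor suffices because the other metrics do not vary.
3. Compare the slopes with simulated parameter changes, plotting them to confirm that the best candidate really fits.
4. Log that parameter without further adjustment, since myelin density cannot have driven the slopes.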